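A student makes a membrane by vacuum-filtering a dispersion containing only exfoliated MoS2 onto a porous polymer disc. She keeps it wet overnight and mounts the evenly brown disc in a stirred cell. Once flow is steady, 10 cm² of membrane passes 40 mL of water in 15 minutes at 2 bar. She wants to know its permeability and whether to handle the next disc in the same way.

The collected volume V grows in proportion to the area A and, at steady flow, to the time t. For viscous flow through fixed channels, it also grows in proportion to the pressure difference Δp. Thus V = P × A × t × Δp, and permeability is P = V/(A × t × Δp).

Assigning P to the membrane assumes that handling has preserved it. That becomes doubtful for films assembled by alternate dipping in polycation and MoS2. Their electrostatic attachment to polysulfone/sulfonated polysulfone can fail in water unless they are first briefly dried.

This disc, however, was vacuum-filtered from MoS2 alone. It does not rely on a polycation for attachment, and it has no spacer to hold its sheets apart. Drying would restack them irreversibly and narrow the channels she wants to measure. Wet storage was correct.

Substitution gives P = 0.040 L/(0.0010 m² × 0.25 h × 2 bar) = 80 L/m²/h/bar for film and support together. She should report that value and keep the next disc wet too.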